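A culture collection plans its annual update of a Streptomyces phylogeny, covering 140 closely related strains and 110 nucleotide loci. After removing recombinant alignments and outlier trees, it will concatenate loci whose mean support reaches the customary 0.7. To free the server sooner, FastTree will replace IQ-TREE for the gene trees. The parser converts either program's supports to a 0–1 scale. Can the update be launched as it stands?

The obvious hazard, confusing percentages with proportions, is already handled by the parser. Yet matching units does not establish matching calibration. A decision rule is tuned to the procedure that feeds it, and substituting another procedure can change the decisions without producing any error message.

Here the rule has been used with IQ-TREE's supports, presumably SH-aLRT, and will receive FastTree's SH-like supports. These run considerably higher, probably because FastTree's fixed model fits less well, and more thorough searching does not remove the difference. Retention can rise from roughly half of the loci to over nine tenths. The selected tree would then be almost bound to resemble the tree from all loci, and that agreement might be mistaken for robustness.

The update should wait, since keeping 0.7 through this switch can nearly disable the filter. The simplest repair is to save time within IQ-TREE, running one locus per core with `-m MFP -fast -alrt 1000 -T 1` and narrowing the candidate models with `-mset` if needed. If FastTree is essential, a sensible but untested alternative is to score about 50 representative loci both ways. Choose the FastTree cutoff that best reproduces IQ-TREE's decisions, expecting it to exceed 0.7, and verify it on other loci.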